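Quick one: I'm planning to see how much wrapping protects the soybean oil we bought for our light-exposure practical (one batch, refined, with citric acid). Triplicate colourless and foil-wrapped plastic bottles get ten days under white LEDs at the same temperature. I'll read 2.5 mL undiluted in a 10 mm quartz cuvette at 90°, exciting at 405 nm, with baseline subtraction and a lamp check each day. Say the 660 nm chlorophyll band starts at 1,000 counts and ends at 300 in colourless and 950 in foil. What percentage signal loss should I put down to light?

Chlorophyll pigments in oil, mostly pheophytins, absorb strongly near 405 nm and emit in the red. Under white light they generate singlet oxygen and are gradually bleached themselves, so the band fades. Refined oil contains little pigment, which keeps fluorescence roughly proportional to the amount remaining, even undiluted. Your foil bottles share the same temperature, plastic and storage time, so they show how much signal would have gone without light.

Residual chlorophyll does vary between batches, and yours could be unusually high or low. That would matter if you wanted a figure for refined soybean oil in general. Here you are asking about the oil you bought, and both sets of bottles start with that same oil, so its pigment content cannot create the difference between them.

The colourless bottles lose 700 of 1,000 counts, or 70%, while the foil bottles lose 50, or 5%. The extra loss due to light is therefore 650 counts, which is **65% of the starting signal**. If you prefer to compare against the dark control at day ten, the exposed oil is 650/950, or about 68%, lower. Just say which denominator you used.

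For the practical, I would write: "Over ten days, the 660 nm signal fell by 70% in colourless bottles and 5% in foil-wrapped bottles, giving a loss of 65 percentage points attributable to light." Add the standard deviations from your triplicates alongside those means.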